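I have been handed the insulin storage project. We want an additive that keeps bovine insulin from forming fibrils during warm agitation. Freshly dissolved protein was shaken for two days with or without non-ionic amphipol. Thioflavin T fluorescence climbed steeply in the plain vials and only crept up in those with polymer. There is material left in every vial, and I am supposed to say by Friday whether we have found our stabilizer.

What have I actually measured? The signal needs both fibrils and a way for dye to reach them. Monomeric Aβ42 can fibrillate abundantly in this polymer with barely any fluorescence, possibly because polymer coats the binding grooves. Yet Aβ42 oligomers made in detergent and then trapped in it stay free of visible fibrils, and they read almost the same. That evidence is narrow and may not extend to insulin, but our polymer was present from the start, so I need to look. More vials would only repeat any bias.

I will take both two-day samples to negative-stain electron microscopy, along with polymer alone. I can start by diluting to about 15 μM, adsorbing for one minute on glow-discharged carbon grids, and staining with 0.75% uranyl formate. Then I will compare several fields, watching for particles along any fibrils.

Abundant fibrils would disqualify the additive. If I find none, I will check by size exclusion chromatography and limited proteolysis what the soluble insulin has become. Until then, my report says only that fluorescence was reduced.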